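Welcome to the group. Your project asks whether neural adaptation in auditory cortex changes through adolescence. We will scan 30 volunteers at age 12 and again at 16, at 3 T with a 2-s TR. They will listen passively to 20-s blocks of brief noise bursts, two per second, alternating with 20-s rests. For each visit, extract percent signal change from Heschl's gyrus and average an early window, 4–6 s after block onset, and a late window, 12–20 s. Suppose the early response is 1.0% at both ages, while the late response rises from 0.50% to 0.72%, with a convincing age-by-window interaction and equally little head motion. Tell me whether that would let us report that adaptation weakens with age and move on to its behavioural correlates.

The late response goes from 50% to 72% of the early one, so the shape has changed, and we need to ask what could change it. Motion is a poor candidate because it is equally low at both visits. A simple increase in BOLD gain fails too, since it would scale both windows together. Attention could differ during passive listening, although nothing here points to that, and it would still be a neural change.

The matching early responses tempt us to conclude that the blood vessels behave identically at both ages. But at 4 to 6 s the block response is still rising, so its height depends on vascular speed as well as gain. By 12 to 20 s, we are seeing the accumulated response, including the delayed undershoot from earlier bursts. A smaller undershoot at 16 would raise the late window while barely touching the early one. A larger but slower vascular response could do the same. Either could give us these numbers with identical neural adaptation.

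Can we dismiss that over these four years? Cerebral blood flow changes substantially through adolescence, so we cannot assume that the haemodynamic response keeps its shape. Scanning the same volunteers does not help, because their vessels mature along with their neurons, and both explanations predict a convincing interaction. Even a behavioural correlation could arise because both measures track puberty. We could finish the whole project without noticing the problem.

What separates the explanations is the response to a sound too brief for slow adaptation to develop. If its shape changes with age enough to predict the block result, we have no need to invoke weaker adaptation. If the late block response falls further below that prediction at 12 than at 16, the neural reading gains real support.

So I am confident that this result alone would justify reporting only a more sustained BOLD response at 16, although adaptation may indeed weaken. We should add a run of brief, widely spaced sounds at both visits, with gaps long enough to capture the undershoot, and make that comparison before moving on to behaviour.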